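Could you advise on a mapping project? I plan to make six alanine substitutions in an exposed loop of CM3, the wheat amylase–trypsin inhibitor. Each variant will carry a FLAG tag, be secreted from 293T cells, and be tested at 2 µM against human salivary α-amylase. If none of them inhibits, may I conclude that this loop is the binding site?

Your argument needs the unaltered protein to have a function for the substitutions to remove, and your grounds for that function come from material obtained another way. Taking one subunit out of its natural assembly and expressing it elsewhere can change what it does before any residue is touched. All its descendants then look defective.

Your parent protein is lone, tagged CM3 from human cells. Six negative variants would be expected wherever you put the alanines, so you could assign a binding site to an irrelevant loop.

Despite its name, 293T-derived CM3 inhibits neither α-amylase nor trypsin, and neither do 0.19, CM1 and CM3 from Pichia. Missing partners, tags, glycosylation or folding may be responsible. The one target with support for your protein, and it is thin support, is α-glucosidase. Make wild type first, and titrate it against about 0.1 U/mL of the yeast enzyme at pH 6.8, with acarbose and a mock purification as controls. If it inhibits dose-dependently, compare the variants by IC50 and check their folding by circular dichroism. What you map will then be the residues needed for α-glucosidase inhibition.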